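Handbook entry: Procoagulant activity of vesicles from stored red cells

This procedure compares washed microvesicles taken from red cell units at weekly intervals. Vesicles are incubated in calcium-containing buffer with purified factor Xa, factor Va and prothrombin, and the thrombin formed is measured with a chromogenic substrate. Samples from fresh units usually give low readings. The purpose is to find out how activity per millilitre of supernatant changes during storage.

1. Use the standard reagents without pretreatment. Weak vesicles cause trouble when they alone must trigger plasma, whose tissue factor pathway inhibitor leaves curves unfinished and poorly repeatable. That format needs blocking antibodies and plasma from low-contact-activation tubes. This mixture consists of purified factors, so there is no plasma inhibitor to block.

2. Prepare vesicles from equal supernatant volumes and wash them identically, because differences in recovery would look like differences in activity.

3. Run duplicates beside buffer blanks and phospholipid standards. The blanks show how much thrombin forms without an added membrane surface.

4. Incubate at 37°C for the same time in every well, then stop with EDTA. Removing free calcium halts prothrombinase while leaving thrombin able to cleave the substrate.

5. Read the initial rate at 405 nm, subtract the blank and convert using the standards. Dilute and repeat samples above the linear range.

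6. Plot activity against storage time for each unit. Low readings within the validated range can be accepted as low prothrombinase-supporting activity.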